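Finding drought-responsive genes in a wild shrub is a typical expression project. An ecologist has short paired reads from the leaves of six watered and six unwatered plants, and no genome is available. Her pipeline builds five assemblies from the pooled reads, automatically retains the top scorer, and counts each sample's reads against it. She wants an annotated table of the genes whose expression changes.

The table depends on that automatic choice. Redundant contigs divide a gene's reads among near copies, while fragments scatter them among pieces that are hard to annotate. Neither standard score guards against both faults. RSEM-EVAL chiefly rewards completeness, and its charge for size often fails to exclude duplicated or misjoined sequence. TransRate rewards lean, accurate contigs, including broken ones. Whichever the pipeline uses has largely decided the result, and the other might rank its winner last.

Before counting, give all five assemblies one length cutoff and compute both scores from the same reads. Agreement differs from lab to lab, so see whether your rankings diverge. If they do, eliminate candidates with clearly fewer complete BUSCOs or fewer proteins recovered nearly whole on single contigs. Among comparable survivors, choose the one with the least BUSCO duplication and fewest uncovered bases. If all are redundant, cluster and rescore, confirming that complete genes persist even if RSEM-EVAL declines.

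Then screen for chimeras, annotate and quantify, reporting both scores. This rule is reasonable, but its benefit to expression accuracy remains untested.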